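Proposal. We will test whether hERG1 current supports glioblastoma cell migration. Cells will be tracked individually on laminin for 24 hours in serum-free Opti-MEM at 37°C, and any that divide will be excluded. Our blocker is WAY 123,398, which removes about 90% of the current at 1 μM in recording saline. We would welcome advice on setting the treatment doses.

Review. Slower proliferation is often mistaken for slower migration, but tracking single, nondividing cells takes care of that. My concern is that potency is known in one liquid and needed in another. A new liquid can weaken a compound, possibly by binding or degrading it. This blocker loses much of its effect within 15 minutes in warm Opti-MEM, even without serum. At 1 μM your cells could migrate normally on the remaining current, and you would wrongly dismiss the channel.

Set the doses from block measured in your assay medium. Prepare 1 to 40 μM in fresh saline, in Opti-MEM incubated for 15 minutes, and in Opti-MEM kept with cells for 24 hours. Apply each to voltage-clamped hERG1 cells, with drug-free medium as a control. Extend the migration series to a dose that still blocks strongly at 24 hours, checking specificity with a second blocker. Unless that block is verified, report unchanged migration as inconclusive.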